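Measurements that share a vulnerability have correlated errors, and their agreement is worth less than it seems. A yeast mutant may burst without osmotic support, succumb to a wall-targeting drug and signal wall stress continuously. These look like three proofs of a weak wall, yet glycerol retention alone can cause them all.

Likewise, a fragile drug milled with cyclodextrin may pass thermal, diffraction and infrared tests for complex formation despite substantial drug loss, probably from heat and shear at impacts. None of these tests measures intact drug. In neither case would repetition help.

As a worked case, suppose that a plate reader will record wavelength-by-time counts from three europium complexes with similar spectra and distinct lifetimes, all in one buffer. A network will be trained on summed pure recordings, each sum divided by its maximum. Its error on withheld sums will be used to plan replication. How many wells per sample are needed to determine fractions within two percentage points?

The error estimate rests on the assumption that built the model, and therefore omits any error in that assumption. Withheld sums, like the three powder tests, cannot see the fault that matters. With organic dyes, networks scaled this way apparently mistake small spectral departures in real mixtures for changes in composition. If europium complexes behave similarly, the calculation will promise an accuracy that no number of wells delivers.

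Postpone the count, and try removing the spectral cue. Form the sums, exclude dim channels, including those between emission bands, and scale each remaining decay to unit height. This is a provisional default, so compare both scalings on known real mixtures. Only when bias is well below two points should their well-to-well scatter set the number of replicates.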